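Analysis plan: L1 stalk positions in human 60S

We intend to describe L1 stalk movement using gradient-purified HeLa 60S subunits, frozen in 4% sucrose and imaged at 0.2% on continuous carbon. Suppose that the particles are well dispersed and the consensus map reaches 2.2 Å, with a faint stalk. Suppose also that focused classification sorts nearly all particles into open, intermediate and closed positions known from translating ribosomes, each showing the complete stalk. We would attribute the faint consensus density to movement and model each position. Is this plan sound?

The usual first move is to treat the faint stalk as an average over several positions and refine each separately, and that is correct here.

That reading is unsafe when it rests on weak density alone. Gradient-purified large subunits that are stored frozen and prepared with little sucrose can lose peripheral rRNA order while the core still approaches 2 Å. In this case, however, classification recovers the intact stalk in distinct functional positions. The stalk is present and folded, and averaging those positions accounts for its faintness.

The analysis will proceed as follows.

1. We will refine each class separately with independent half-sets, and report local resolution at the stalk alongside the global value, which mostly reflects the core.
2. We will repeat the classification with different random starts and class numbers to learn how much the particle assignments vary.
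3. We will align the class maps on the core and filter them to a common resolution, so that differences in sharpness are not read as differences in shape.
4. We will fit the stalk into each map as a rigid body, adjusting it further only where the local density supports more detail.
5. We will measure the rotation and tip displacement between classes and relate each position to its counterpart in translating ribosomes.
6. We will report the share of particles in each class, including the unassigned remainder, as an approximate description of this specimen.
7. We will deposit the consensus map, class maps, masks and models, and confine the claim of movement to the stalk, for which the classes provide the evidence.

The question requires no new preparation or change of buffer. We will use the existing particles and report the L1 stalk as mobile.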